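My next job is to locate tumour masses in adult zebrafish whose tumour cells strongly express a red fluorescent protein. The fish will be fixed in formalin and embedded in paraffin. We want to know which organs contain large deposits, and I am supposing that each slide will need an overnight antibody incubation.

That incubation might be avoidable. Strong reporters can stay visible in mouse lung after formalin and paraffin, though results vary between labs and my fish need their own check. I will dewax a known positive section, rehydrate it, mount it with DAPI and image it beside reporter-negative tissue at identical settings, then compare it with an immunostained neighbour. Provided the native signal exceeds the control and matches the stain, I will map the deposits directly, keeping adjacent sections to stain wherever the signal is dim, missing or doubtful.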